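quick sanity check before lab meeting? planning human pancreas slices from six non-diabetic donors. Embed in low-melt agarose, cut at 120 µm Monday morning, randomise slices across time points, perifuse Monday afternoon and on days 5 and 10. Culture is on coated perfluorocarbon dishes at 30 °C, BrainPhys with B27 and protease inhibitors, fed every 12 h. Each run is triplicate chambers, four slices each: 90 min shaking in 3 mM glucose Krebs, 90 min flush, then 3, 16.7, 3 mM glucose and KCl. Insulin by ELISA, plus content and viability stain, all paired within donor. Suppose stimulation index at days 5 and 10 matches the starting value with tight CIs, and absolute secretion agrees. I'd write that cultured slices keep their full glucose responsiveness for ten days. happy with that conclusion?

I first looked for anything that could make declining slices appear stable. A stimulation index can hold while basal and stimulated release fall together, but your absolute secretion agrees, which answers that. Insulin content and viability staining should expose substantial depletion or cell loss. Islet numbers vary between slices, but twelve randomised slices per time point, paired within donor and giving tight intervals, make that an unlikely explanation.

Supply also looks adequate. The centre of a 120 µm slice is only 60 µm from a surface, so oxygen and glucose arrive within seconds to tens of seconds, roughly speaking. The perfluorocarbon base and lower temperature ease oxygen limitation, while inhibitors and twice-daily feeding restrain digestion. Three hours in low glucose should clear leaked insulin and carried-over medium.

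Those three hours are less convincing as recovery time. Monday's slices have just been through ischaemia, warm agarose and cutting, with injured acinar cells releasing enzymes around the islets. Washout takes minutes, whereas recovery from cellular stress can take a day or more. Your later slices have had that time, so early injury and later deterioration could produce similar readings. Purely as an illustration, slices working at 70% of capacity on Monday because of preparation, and at 70% later because of culture, would match in both index and absolute output. Agreement between days 5 and 10 argues against continuing decline, but it cannot exclude an earlier peak followed by a lower plateau. Viability staining and KCl do not settle this, since living cells can respond to depolarisation while their glucose sensing is impaired.

I would keep the experiment and change only the sentence, to say that glucose-stimulated insulin secretion at days 5 and 10 was comparable to that of freshly cut slices from the same donors. I am confident your supposed results would support that. I cannot tell whether Monday's response is actually depressed, but the word "full" risks treating recently injured tissue as the measure of undamaged function.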